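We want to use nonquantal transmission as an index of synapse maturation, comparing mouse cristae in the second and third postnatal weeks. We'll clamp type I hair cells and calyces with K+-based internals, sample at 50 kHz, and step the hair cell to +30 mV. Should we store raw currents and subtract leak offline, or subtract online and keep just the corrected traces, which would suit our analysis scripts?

Best answer. One option permanently removes the linear current from an electrode that sits beside your responding cell. An electrode that has come unsealed behaves much like a plain resistor, so subtraction erases the sign of its failure. Meanwhile, the real current keeps flowing and can carry ions onto the neighbour.

For you, that means a hair cell channel that looks quiet while its pipette passes several nanoamps. The calyx answers with a graded, fast-plus-slow current, probably from ejected K+, which your scripts would score as transmission. If seals fail more often at one age, you could mistake that for maturation, or miss a true change.

Store the raw currents, because each response needs proof of an intact hair cell from the same sweeps. As a guide, holding voltage over holding current should exceed 100 MΩ, whereas an open tip gives about 10 MΩ. Include ±10 mV steps around −100 mV to reveal membrane capacitance, and require nonlinear activation and tails across a step family.

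Have the scripts also flag calyx responses with symmetric onset and offset jumps, or with a time constant within about 10% of that following a +10 mV calyx step. Apply the same exclusions at both ages, giving priority to the hair cell evidence, and subtract leak last.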